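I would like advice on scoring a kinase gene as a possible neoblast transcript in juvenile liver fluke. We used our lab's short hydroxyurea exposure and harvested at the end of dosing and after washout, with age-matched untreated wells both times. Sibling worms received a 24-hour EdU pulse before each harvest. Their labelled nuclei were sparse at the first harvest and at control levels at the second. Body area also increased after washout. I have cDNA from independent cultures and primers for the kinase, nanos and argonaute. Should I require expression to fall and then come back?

Yes, require both the fall and the return, and analyse this as an ordinary washout experiment. That rule becomes unsafe when proliferation fails to restart, as can happen after seven days at 25 mM, when worms resume growing with few labelled nuclei. Your final EdU pulse was back at control levels, so DNA synthesis has resumed under your regimen and a transcript that tracks proliferating cells should recover too.

1. Run qPCR for the kinase, nanos and argonaute on all four groups. Include no-template and no-reverse-transcriptase controls, and check amplification efficiencies.
2. Normalise to reference genes that are stable across treatment and age. For each sample, ΔCt is the target Ct minus the mean reference Ct.
3. At each harvest, calculate ΔΔCt by subtracting the mean ΔCt of the age-matched controls from the treated ΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt). Estimate uncertainty from the independent cultures.
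4. Check that the kinase is reduced at the end of dosing. Use nanos and argonaute to judge how large a drop to expect, since mRNA need not change in proportion to labelled nuclei.
5. Check that its ratio moves back towards one after washout, together with the markers. Test the change between harvests directly, using the treatment-by-time interaction on ΔCt values.
6. Advance the kinase if it does both. If it stays low while the markers recover, or never falls when they do, count that against it.
7. Confirm a positive result by in situ co-localisation with EdU or a neoblast marker, because whole-worm RNA cannot show which cells express the gene. For support without the drug, check that expression also falls in serum-deprived worms.

You need no further dose pilot or longer washout. The pulse counts already establish the recovery on which your scoring rule depends.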